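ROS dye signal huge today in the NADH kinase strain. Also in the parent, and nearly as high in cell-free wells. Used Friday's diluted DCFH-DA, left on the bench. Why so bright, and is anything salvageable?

The dye has almost certainly oxidised. Diluted DCFH-DA hydrolyses in aqueous solution, and light and air then convert it to fluorescent DCF. Nearly equal brightness without cells shows that most of the signal comes from the reagent.

Today's readings can't tell you whether the strains differ, because subtracting such a large blank leaves mostly noise. If you still have the cells, washing and flow cytometry might give a rough look, but loading with degraded dye is unreliable. Unstained cultures are fine to use, as is the concentrated DMSO stock if it stayed frozen, dry and dark.

For the repeat:

- Discard Friday's dilution after reading it beside a fresh one in buffer. The fresh one should be nearly dark. If it is also bright, open a new stock.
- Dilute to about 10 µM immediately before use, load washed cells in PBS for 30 minutes in the dark, then wash again.
- Read at about 485 nm excitation and 525 nm emission, and normalise to cell density.
- Include dye-only wells, unstained cells and a positive control with about 1 mM hydrogen peroxide, using that to set the gain.

If fresh dye brightens only in medium, the medium is driving oxidation, so keep the assay in buffer. Freeze single-use stock aliquots, and limit repeated reads, since the excitation light itself oxidises the probe.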